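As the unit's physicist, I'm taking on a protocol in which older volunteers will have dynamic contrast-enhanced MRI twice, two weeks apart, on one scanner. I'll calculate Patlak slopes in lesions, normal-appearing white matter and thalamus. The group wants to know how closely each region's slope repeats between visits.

Do I need plasma volume in this analysis? If I were ranking regions by permeability, I'd check whether it tracked the slope, as it often does in older brains, though not in every lab's results. Even adjusting for it wouldn't separate vessel surface from permeability.

But I'm being asked about the precision of the slope itself, so raw slopes are right. For each region I'll calculate visit-to-visit differences, plot them against the pair means, and report the mean difference with limits of agreement at 1.96 standard deviations either side.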